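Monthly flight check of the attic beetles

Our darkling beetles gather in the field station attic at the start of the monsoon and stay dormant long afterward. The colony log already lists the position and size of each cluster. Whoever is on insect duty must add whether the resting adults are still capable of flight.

1. Do not rely on tossing. Dormant fliers may ignore it and all appear flightless.
2. Half submerge an earthen tile in a tray, leaving its top wet. These beetles seek dryness, so wetness prompts escape.
3. Keep water between the tile and every wall, so that they cannot walk away.
4. Add about 20 adults, picked randomly to avoid bias, and watch for a fixed period.
5. Log fliers out of the total, with water entries listed apart. Mark those remaining as "no flight", since we do not know how many capable fliers this misses.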